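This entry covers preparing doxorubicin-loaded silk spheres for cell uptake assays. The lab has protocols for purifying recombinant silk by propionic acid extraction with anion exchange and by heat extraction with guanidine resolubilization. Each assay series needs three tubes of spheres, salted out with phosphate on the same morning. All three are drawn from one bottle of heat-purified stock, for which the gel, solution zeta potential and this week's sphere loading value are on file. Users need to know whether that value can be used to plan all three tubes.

Yes, plan from the recorded value. Extra comparison is needed when the purification route changes, because acid-extracted silk that skips guanidine can be less negative in solution yet form more negative spheres that load more doxorubicin. Here, every tube comes from one bottle, and the value on file was measured on its spheres. There is no difference in processing to investigate, so follow the routine procedure.

1. Check that the stock is clear, and adjust it to the concentration on the record. Silk concentration affects sphere size, so it should be the same in every tube.

2. Divide the amount of drug required by the recorded loading to estimate the sphere mass needed. Allow some extra, because washing loses material.

3. Add one volume of silk to ten volumes of 2 M potassium phosphate at pH 8. Mix all three tubes in the same way so that they assemble under the same conditions.

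4. Wash the spheres with water and determine the dry mass of an aliquot. Leftover salt would inflate the mass and could alter drug binding.

5. Incubate overnight in the dark, using 1 ml of 25 µg/ml aqueous doxorubicin for each 1 mg of spheres. Include a tube without spheres to reveal any loss to the plastic.

6. Pellet the spheres and assay the supernatant. Calculate loading as (initial concentration − supernatant concentration) × volume / sphere mass. This ordinary check supplies the actual drug content for dosing.

7. Treat the tubes as replicate preparations if they agree within the assay's normal scatter. If one is out of line, check pipetting and pellet loss first, since the protein is common to all three.

8. Measure release in the assay medium if the experiment depends on it, because loading does not tell you how fast the drug leaves.

Record the bottle number and proceed to the cell assay. Comparative spectroscopy and further guanidine treatment are unnecessary for this series.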